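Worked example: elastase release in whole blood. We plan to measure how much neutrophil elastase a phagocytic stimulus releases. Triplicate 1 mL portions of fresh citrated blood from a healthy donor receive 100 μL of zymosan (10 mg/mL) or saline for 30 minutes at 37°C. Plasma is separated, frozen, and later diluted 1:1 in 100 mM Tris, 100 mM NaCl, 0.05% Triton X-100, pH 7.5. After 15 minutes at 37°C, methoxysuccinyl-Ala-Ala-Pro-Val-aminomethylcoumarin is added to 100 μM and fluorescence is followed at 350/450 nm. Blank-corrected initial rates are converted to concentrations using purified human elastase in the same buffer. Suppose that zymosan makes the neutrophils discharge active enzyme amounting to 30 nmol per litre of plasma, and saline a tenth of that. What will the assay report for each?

This substrate measures only elastase that is still catalytically active, and in whole blood the enzyme is released into plasma rich in inhibitors. Alpha-1 antitrypsin is present at roughly 20–30 μM, nearly a thousandfold excess over 30 nM elastase. With an association rate constant above 10⁷ M⁻¹ s⁻¹, it captures the enzyme within milliseconds and essentially irreversibly. Dilution and Triton do not undo this, and the standards in plain buffer suffer no such inhibition.

The assay will therefore report values far below the true 30 and 3 nM, with both near the blank. A minor share of the elastase is trapped by alpha-2 macroglobulin, where it can still cleave small peptides, so zymosan may leave a weak signal, roughly equivalent to a few nanomolar at most. That residue does not measure total release.

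To quantify release, use an immunoassay for elastase–alpha-1 antitrypsin complexes, which should show the roughly tenfold difference. To measure activity, stimulate washed neutrophils in plasma-free buffer.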